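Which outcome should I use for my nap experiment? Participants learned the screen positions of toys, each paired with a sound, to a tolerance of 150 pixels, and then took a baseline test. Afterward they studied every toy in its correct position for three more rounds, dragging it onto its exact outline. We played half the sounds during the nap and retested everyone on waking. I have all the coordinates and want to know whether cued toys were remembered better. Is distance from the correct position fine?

Distance from the correct position is the standard score, and its weakness is that it can conceal the preservation of a slightly wrong memory. That happens when loose training leaves personal offsets and nothing corrects them between baseline and cueing. The cue then presumably revives the offset location, and adjusting for baseline error does not solve the problem because distances omit direction. In such designs, you would also score the distance between baseline and final placements.

Your participants, though, restudied the exact positions after baseline. Their baseline answers no longer represent what they knew when they fell asleep. Someone who misplaced the kite, learned from its outline and later placed it perfectly would show a large shift, and calling that forgetting would penalize learning. Your proposed score is the right one, so go ahead as follows.

1. Specify final error as the primary outcome. For each toy, it is sqrt((x2 − xs)² + (y2 − ys)²), where (x2, y2) is the answer after the nap and (xs, ys) is the studied position.

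2. Check that cued and uncued toys had similar baseline errors. Treat this as a rough check on difficulty, since more learning followed. Toys guessed at baseline can stay, as those answers are not serving as reference points.

3. Average final error within each participant and condition, and subtract the cued mean from the uncued mean.

4. Test those differences against zero, and report their mean with a confidence interval. Positive values mean that cued toys were placed more accurately.

5. Examine guessing by fitting a mixture of a two-dimensional Gaussian centered on the studied position and a uniform density of 1/screen area. Pool participants if each has few trials. Classify an answer as remembered when the Gaussian is its more probable source, and compare those rates between conditions.

Describe the outcome as the effect of cueing on accuracy after the nap. Avoid calling the change from baseline "forgetting during sleep," because that interval also includes the extra study.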